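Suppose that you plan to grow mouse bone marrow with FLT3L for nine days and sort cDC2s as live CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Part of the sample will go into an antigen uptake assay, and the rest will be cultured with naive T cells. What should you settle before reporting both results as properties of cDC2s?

Find out whether the gate holds two populations. About half of it can be CD115+ CX3CR1+ DC-lineage precursors, which take up more antigen than cDC2s but prime naive T cells poorly. They are already MHCII-high, so your two assays could largely describe different cells.

Stain an unstimulated day 8–9 culture for CD115 and CX3CR1, with fluorescence-minus-one controls. If double-positive cells are scarce and both antibodies stain fresh marrow monocytes, keep your gate. If they are plentiful, sort the CD115− CX3CR1− fraction as your cDC2s, adding CD83 to separate mature from immature cells.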